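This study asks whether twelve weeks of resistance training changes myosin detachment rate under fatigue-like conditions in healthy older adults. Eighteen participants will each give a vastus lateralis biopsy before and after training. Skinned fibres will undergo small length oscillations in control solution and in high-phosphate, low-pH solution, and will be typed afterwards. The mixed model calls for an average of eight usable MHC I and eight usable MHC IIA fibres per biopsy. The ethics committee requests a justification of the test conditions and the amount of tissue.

The conventional design would cool the bath or heavily oversample, expecting most IIA fibres to fail at 37°C. That expectation can overstate losses tenfold for a gentle isometric protocol. Cooling could also change our answer, because phosphate with acidosis can slow IIA kinetics at 25°C yet quicken them at 37°C.

We will therefore measure at 37°C. Fibres will be clipped on glutaraldehyde-fixed ends, activated once at 15°C, and warmed while relaxed. Solutions will contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Oscillations will be 0.05% of fibre length, and activation will stay within three minutes.

We expect about 5% exclusions in either type and will allow 12%. Assuming that 35% of fibres are MHC I, the scarcer type, each biopsy must supply 8/(0.88 × 0.35), or 26 mounted fibres, plus preparation spares.

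Poor fits and tension losses above 10% across a sweep will be excluded. Because the allowance has little independent confirmation, we will tabulate losses by type, solution and visit. Exclusions clearly above 12% will trigger a review of fixation and handling.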